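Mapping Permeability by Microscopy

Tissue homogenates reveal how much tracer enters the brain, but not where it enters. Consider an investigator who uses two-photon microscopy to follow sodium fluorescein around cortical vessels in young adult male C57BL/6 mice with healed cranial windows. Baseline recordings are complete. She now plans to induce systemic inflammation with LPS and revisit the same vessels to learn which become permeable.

A paired design needs each animal to reach its second session alive and with detectable leak. Adjusting a single evening injection may never achieve both. Little extra fluorescein escapes at 3 mg/kg, whereas 5 mg/kg can be fatal, wasting the animal, its surgery and its baseline. Changing the detector does not remove this constraint.

The better course is to repeat a lower dose. With mice on a 12-hour light/dark cycle, deliver 2 mg/kg of O55:B5 LPS intraperitoneally one hour into the dark phase, working under red light. Deliver the same amount the following night, and image 24 hours afterward. Track weight and humane endpoints throughout. At a fixed interval after tracer delivery, divide fluorescence outside each vessel by that inside, and compare the change from baseline with that in vehicle-treated mice. Retain fluorescein as the tracer, since 3–70 kDa dextrans are unlikely to escape.

This schedule derives from limited work on tissue extracts, and agreement among laboratories is incomplete. Establish in a few window-bearing mice that it is tolerated and produces visible leak.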